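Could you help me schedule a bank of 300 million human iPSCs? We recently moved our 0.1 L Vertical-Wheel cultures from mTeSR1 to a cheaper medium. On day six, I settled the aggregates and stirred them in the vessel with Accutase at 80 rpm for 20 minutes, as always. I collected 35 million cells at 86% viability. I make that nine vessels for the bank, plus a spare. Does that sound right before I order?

Measure recovery before ordering. After a medium change, stirred dissociation can lose half the cells while viability looks fine, because lysed cells go uncounted.

Before your next harvest, withdraw 3 mL of fully suspended culture. Pellet it and digest in 1 mL Accutase for 20 minutes at 37°C, flicking occasionally and triturating only at the end. Divide the counted concentration by three and multiply by the remaining culture volume. Recovery is your harvest total divided by that number.

If recovery trails mTeSR1's, suspect shear, since enzyme times matched. That cause is unproven, so bank in mTeSR1 until a gentler harvest holds through three passages.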